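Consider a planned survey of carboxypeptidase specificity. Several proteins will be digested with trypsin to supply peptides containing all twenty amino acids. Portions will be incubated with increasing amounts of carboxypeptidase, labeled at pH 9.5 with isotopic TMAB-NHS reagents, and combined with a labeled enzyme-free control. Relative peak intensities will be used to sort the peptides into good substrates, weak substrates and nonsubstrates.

A library with all twenty amino acids includes Cys, Tyr and His, and these matter when the tag is TMAB. In practical work with carboxypeptidase D under these labeling conditions, peptides carrying them fluctuate across channels regardless of dose. A low peak can therefore mimic cleavage. Unequal modification by impurities in the tags is the likely explanation, but the remedy does not rely on it.

Before sorting, set aside and count all sequences with any of these residues. Discarding only iodinated or cyanylated forms is insufficient, because the unmodified peaks fluctuate too. This is a serviceable precaution for related enzymes as well, although it has no demonstrated advantage over keeping everything.

Score the retained peptides as 1 − (treated intensity / control intensity). As working categories, a top-dose loss of 60% or more is good, and one of at least 20% but below 60% is weak. Many substrates fall only at that dose. Some scatter persists, so rotate tags between replicates. Describe specificity from the retained set, stating that Cys, Tyr and His were not assessed.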